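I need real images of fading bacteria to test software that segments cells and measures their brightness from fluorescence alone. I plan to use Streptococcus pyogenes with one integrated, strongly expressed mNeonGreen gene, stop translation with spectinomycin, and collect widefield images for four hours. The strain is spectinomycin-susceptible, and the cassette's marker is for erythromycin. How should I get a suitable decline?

**Best answer:** Resistance to the blocking drug would be the first concern, but your strain and marker rule that out.

The harder requirement is that one signal must both fade and keep its objects detectable. Speeding its destruction lowers the beginning of the curve as well as steepening it, so a fast reporter may offer no usable range.

In S. pyogenes, the popular ASV degradation tag does just that. Single-copy cells are almost invisible by widefield, to a degree that is still unexplained, and you might blame the software for missing them.

Append the organism's own full ssrA tag with its final three residues changed to LDD. This ending is often called stable, yet here it provides visible cells and a steady decline. Confirm that they clearly exceed a promoterless control, then add 100 µg/mL spectinomycin in exponential phase and image hourly. Expect to lose about half the signal by three hours and around 60% by four.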